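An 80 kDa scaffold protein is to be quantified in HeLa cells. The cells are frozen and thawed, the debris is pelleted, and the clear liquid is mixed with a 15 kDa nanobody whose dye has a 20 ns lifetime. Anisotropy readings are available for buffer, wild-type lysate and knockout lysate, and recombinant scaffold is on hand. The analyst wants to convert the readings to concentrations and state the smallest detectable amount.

The usual approach treats the knockout reading as a fixed background from protein or stray light and subtracts it. This overlooks soluble DNA and RNA, which survive centrifugation and can shrink the measurable range itself.

Anisotropy records how little a dye rotates before emitting. The Perrin equation gives r = r0/(1 + τ/θ), with r0 near 0.4 and lifetime τ of 20 ns. The rotational correlation time θ is about 0.6 ns per kDa and scales with local viscosity.

Free probe therefore has θ = 9 ns and r ≈ 0.12. The 95 kDa complex has θ = 57 ns and r ≈ 0.30.

Now suppose nucleic acids lengthen the free probe's θ by half. Its anisotropy becomes 0.16 without any target, an offset of about a fifth of the window. The complex is nearer the 0.4 ceiling and gains less, so the window narrows. Subtraction cannot widen it again, and the cause must be removed.

1. Lyse by three freeze-thaws in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors.
2. Digest both DNA and RNA with a Benzonase-type nuclease, starting at 90 minutes and 37 °C for 50 million cells per mL.
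3. Centrifuge for 20 minutes at 20,000 × g and 4 °C. Give the supernatant 10 minutes with probe, then read.
4. Subtract a parallel reading from an irrelevant nanobody bearing the same dye.
5. Compare that control in buffer, digested lysate and enzyme-free incubated lysate. Increase digestion to a plateau, and immunoblot for intact, soluble scaffold. Examine any remaining offset with probe-free lysate, then test for nonspecific binding.
6. Calibrate below saturation in digested knockout lysate, holding total lysate constant. Concentration is (corrected reading − intercept)/slope, and the detection limit is 3.3σ/slope, where σ is the standard deviation of digested blanks.

Viscosity is an unproven explanation, since nucleic acids may also bind cationic dyes. Report whatever decrease you measure as nuclease-sensitive background.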